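A microbiologist naturally assumes that sonication which disperses untreated *Streptococcus mutans* biofilms will disperse treated ones. Yet xylitol toughens them, probably through an adhesive protein. Each surviving clump should yield just one colony, exaggerating the killing.

Similarly, a DNA clone can contain two unrelated inserts and two copies of the carrier vector. Short-read assembly merges the identical copies, so the inserts pass for one. In both cases, several things are recorded as one.

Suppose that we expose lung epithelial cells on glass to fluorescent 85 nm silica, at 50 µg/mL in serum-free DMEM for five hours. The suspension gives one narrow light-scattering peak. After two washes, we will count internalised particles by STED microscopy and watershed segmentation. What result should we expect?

This count equates objects with individuals, and will fall short wherever individuals join. Spots correspond to colonies, and the watershed, like the assembler, merges what it cannot distinguish. The suspension, like the untreated biofilm, tests separation under the wrong conditions. Uptake could therefore look misleadingly low.

In fact, expect no usable count. Without serum, silica that looks dispersed by light scattering or analytical centrifugation can form micrometre-sized agglomerates on cells. These saturate the detectors and leave no intensity dips for segmentation. Dilute the stock freshly into medium with 10% fetal bovine serum, and image a pilot coverslip of exposed cells. Proceed if the spots are discrete, and lower the dose if clumps remain.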